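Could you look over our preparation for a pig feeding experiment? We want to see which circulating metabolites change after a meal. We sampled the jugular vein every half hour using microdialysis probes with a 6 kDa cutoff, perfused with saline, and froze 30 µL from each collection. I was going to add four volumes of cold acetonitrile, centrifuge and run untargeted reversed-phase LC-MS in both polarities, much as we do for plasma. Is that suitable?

Yes, your usual preparation is suitable.

The time to modify it is when whole serum or plasma goes into the tube. There, adding formic acid to 1% ahead of the acetonitrile can strengthen signals and make them more repeatable, probably because it frees metabolites that would otherwise be pelleted with carrier proteins.

Your 6 kDa membrane settles that question. Albumin is about 66 kDa, so it stayed in the bloodstream along with whatever was bound to it. Your vials hold molecules that crossed the membrane unbound. Acid would have no carrier-bound material to liberate, and would only add handling and some risk to labile compounds.

I would proceed as follows.

1. Thaw the dialysates on ice and mix them. Take 5 µL from each to make a quality control pool.
2. Transfer 20 µL of each sample to a fresh tube. Prepare pool aliquots and saline blanks at the same volume.
3. Add 80 µL of cold acetonitrile containing your internal standards, and vortex for 30 seconds.
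4. Leave the tubes cold for 30 minutes, then spin at 16,000 × g for 15 minutes at 4 °C. Expect little or no pellet.
5. Recover the liquid. If its solvent strength distorts early peaks, dry it and redissolve it in your starting mobile phase, doing so for every sample.
6. Randomise the injections, intersperse the pool regularly and acquire both polarities. Divert the initial salt front to waste.
7. Remove features that are prominent in the blanks, and calculate pool CVs as 100 × standard deviation / mean. A 30% limit is a customary filter.
8. Compare each pig's later collections with its own pre-meal baseline.

Report the results as relative changes in unbound metabolites. Absolute concentrations would require calibration of probe recovery, but the extraction needs no additional step.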